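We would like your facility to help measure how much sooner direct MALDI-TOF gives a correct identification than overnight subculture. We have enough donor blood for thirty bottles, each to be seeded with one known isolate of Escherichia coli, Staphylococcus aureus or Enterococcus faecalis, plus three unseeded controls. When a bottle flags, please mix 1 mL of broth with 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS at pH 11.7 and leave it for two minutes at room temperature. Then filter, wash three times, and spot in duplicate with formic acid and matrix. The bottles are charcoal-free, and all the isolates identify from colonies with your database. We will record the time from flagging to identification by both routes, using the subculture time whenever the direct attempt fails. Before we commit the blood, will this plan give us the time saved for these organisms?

The direct route depends on enough bacterial protein reaching the target with little blood protein beside it. A flagged bottle of these species typically holds around a hundred million organisms per millilitre or more, so 1 mL provides a reasonable margin for handling losses.

The harshest step is the alkaline detergent. If it broke open the bacteria, their ribosomal proteins would pass through the filter with the lysed blood, and the spectra would be weak. However, Brij 97 is a mild nonionic detergent, and the exposure lasts only two minutes at room temperature. Blood cell membranes dissolve readily under those conditions, while bacterial walls largely hold. E. coli is the most vulnerable of the three, but identification requires only that the cells retain their proteins, and they need not remain viable. The comparison subculture comes from untreated broth.

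Intact cells stay on a bacterial filter while three washes remove haemoglobin, salts and detergent that would suppress ionization. There is no charcoal to collect with them and spoil the spots. Some cells will remain on the membrane at transfer, and the thick walls of S. aureus and E. faecalis can limit protein release, but the starting biomass, formic acid and duplicate spots address those losses. Database coverage is already established from colonies, and the unseeded bottles check for contamination of the blood.

Could the analysis exaggerate the benefit? It would if failed direct attempts were dropped, but here they receive the subculture time and contribute zero saving. Because every isolate is known, a wrong name can be recognized as a failure. Both clocks start at flagging, so differences in growth before that point do not enter the comparison. Thirty bottles should show a difference of many hours clearly, although success rates for each species will be approximate and will apply to seeded, single-organism cultures.

The plan is very likely to measure the time saved for these organisms, and no step needs altering. The blood can be committed and the work run as written.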